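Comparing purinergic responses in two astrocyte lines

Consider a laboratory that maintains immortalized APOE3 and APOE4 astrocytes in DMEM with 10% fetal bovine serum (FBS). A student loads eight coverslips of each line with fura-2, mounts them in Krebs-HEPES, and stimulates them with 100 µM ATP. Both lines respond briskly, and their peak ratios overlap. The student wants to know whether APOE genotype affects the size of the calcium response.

Overlapping peaks can arise while the coverslip is being mounted. In serum, APOE4 peaks are roughly two to three times larger, but just 2-5 minutes without it lifts APOE3 peaks to the same height. Hurrying will not protect the comparison. Neither will overnight adaptation, B27 or lipoprotein-deficient serum.

Repeat the recordings with 10% FBS in both the perfusate and the ATP solution, using one lot. After loading, wash three times in this bath and allow 20-30 minutes in it for de-esterification. Record at 37°C and pH 7.4. Subtract background at each wavelength, calculate R = F340/F380, and measure the peak rise above rest.

Treat withdrawal as a separate condition. Give parallel coverslips five minutes in plain saline, and return some to serum for five minutes. APOE3 peaks should rise and fall back while APOE4 peaks barely move. Test the genotype-by-medium interaction over at least three passages.

The evidence rests on a single pair of immortalized lines, so confirm this reversal in your own cells and with a second serum lot.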